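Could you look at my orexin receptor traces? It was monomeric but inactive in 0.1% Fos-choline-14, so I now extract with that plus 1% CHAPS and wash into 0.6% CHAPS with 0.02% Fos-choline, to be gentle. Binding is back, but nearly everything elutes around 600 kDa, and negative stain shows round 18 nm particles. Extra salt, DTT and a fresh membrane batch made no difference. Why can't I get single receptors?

Most likely you have too much CHAPS and too little Fos-choline. Fos-choline alone gives monomers by stripping and unfolding them, whereas CHAPS is gentle but poor at separating receptors from lipid and each other. Round 18 nm particles fit mixed lipid and detergent assemblies holding several receptors, and explain why salt and DTT did nothing.

Let Fos-choline supply the micelles, with CHAPS as an additive well below its CMC. Extract fresh membranes at 2 mg/mL protein in 0.25% Fos-choline-14/0.1% CHAPS, spin at 100,000 g, and purify in 0.1% of each, with CHS at a tenth of the detergent weight. Your receptor may need a different balance, so hold Fos-choline constant and find the lowest CHAPS that preserves monomer binding. Include 10% glycerol and a few micromolar antagonist such as suvorexant, and omit DTT to protect the extracellular disulfide. Suvorexant dissociates slowly, so keep a ligand-free portion for binding.

For a quick test, bind your current material to resin, wash portions slowly into the new mix, DDM/CHS and the present buffer, then compare SEC and binding per milligram. An active peak around 100 to 200 kDa is what you want, as the micelle adds considerable mass. Stain a buffer-only grid too, in case the particles form without receptor.

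If no ratio works, extract at about 5 mg/mL in 1% LMNG/0.1% CHS for two hours at 4 °C and purify in 0.01%/0.001%. Alongside, try 1% DDM/0.2% CHS, dropping to 0.05%/0.01%. If both give inactive monomer, try GDN, move quickly into nanodiscs, or use a thermostabilised construct.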